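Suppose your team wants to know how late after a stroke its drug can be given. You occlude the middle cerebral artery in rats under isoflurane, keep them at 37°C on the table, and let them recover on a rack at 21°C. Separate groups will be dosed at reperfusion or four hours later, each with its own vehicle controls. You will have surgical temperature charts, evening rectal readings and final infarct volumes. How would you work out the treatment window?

Before you plot benefit against delay, ask how warm each rat is when the drug arrives. You may say 37°C, because the gas wears off in minutes. But a rat can be walking around before it can defend its temperature. Its skin has been shedding heat, its heat production has been suppressed, and you have just taken away the pad.

On that rack, expect about 34.5°C roughly 45 minutes after waking, then a climb over the next few hours. Expect it in the vehicle rats too. And please don't count on the stroke to heat them up. Hypertensive rats with filament occlusions manage only about 37–38°C with warming. Fever can occur if ischemia reaches the hypothalamus, but you must show that for your filament and occlusion time.

Now you can see the trouble. Your early dose acts in a cold brain, and your late dose in a warmer one. If cooling helps the drug, you could mistake rewarming for the window closing. That synergy is unproven, but this design cannot exclude it.

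So here is what you do. First, pilot recovery in sham and stroke animals with implanted loggers taking a reading every five minutes. The cooling estimate rests on a little evidence from rats without stroke, and your strain or room may differ. Rectal checks from two hours onward won't settle it.

Second, measure the air next to the cages. Third, put every cage half on a 37°C mat for around six hours, so the rat can move on or off the heat.

Fourth, compare individual minima, their timing and time below a preset 36°C across groups. Look at the actual temperatures, because equally cold is still cold. Fifth, keep recording for 24 hours and warm for longer if necessary, since the odd rat drops below 35°C later.

Once you have shown that the animals stayed normothermic, compare drug with vehicle at each delay and estimate your window.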